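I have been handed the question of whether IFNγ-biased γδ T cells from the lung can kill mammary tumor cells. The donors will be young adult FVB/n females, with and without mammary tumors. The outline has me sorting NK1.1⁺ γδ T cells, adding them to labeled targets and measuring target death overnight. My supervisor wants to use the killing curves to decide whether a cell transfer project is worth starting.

A killing curve is produced by whichever cells land in the collection tube, so our decision rests on the sort gate. NK1.1 enriches the CD27⁺, IFNγ-biased subset in C57BL/6J. In FVB/n lung, its staining instead leans toward CD27⁻, IL-17-biased cells, especially Vγ6⁺ ones. This is known from one colony, where mammary tumors leave NK1.1 unchanged on lung Vγ4⁺ and Vγ6⁺ cells. Both my groups would probably contain the wrong effectors, and we might abandon the project without having properly tested the intended ones.

Before any co-culture, I need a pooled-lung pilot. After three hours with PMA, ionomycin and brefeldin A, I will stain the same cells for CD27, NK1.1, IFNγ and IL-17A, keeping resting cells and C57BL/6J cells as controls. A marker earns its place only by increasing IFNγ producer frequency and reducing IL-17A producer frequency compared with unselected γδ T cells.

I will tell my supervisor that CD27 sorting has no established purity or recovery in this strain. Provided the pilot supports it, I will generate the curves with CD27⁺ effectors selected without regard to NK1.1.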